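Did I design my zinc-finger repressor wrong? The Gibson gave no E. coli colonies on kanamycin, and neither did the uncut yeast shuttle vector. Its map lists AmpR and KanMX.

Nothing here points to your design, because the uncut vector failed too. You almost certainly used the wrong antibiotic. KanMX is meant for G418 selection in yeast, and its fungal promoter doesn't give dependable kanamycin resistance in E. coli. AmpR is your bacterial marker.

1. Transform 2 µL of the leftover Gibson reaction into 50 µL of chemically competent cells. It should still be good if it was frozen.
2. Alongside it, transform 1 ng of uncut vector, plus cut vector without insert to measure background.
3. Recover in SOC for 30 to 60 minutes and plate on LB with 100 µg/mL ampicillin or carbenicillin, which gives fewer satellites. For the Gibson, plate a tenth, then spin down and plate the rest.
4. Screen four to six colonies and sequence the whole insert, since similar zinc-finger repeats can misassemble.

The uncut vector should give hundreds of colonies or more. If it gives none, test the cells and plates with pUC19. If only the Gibson fails, check for unique 20 to 40 bp overlaps and repeat with 50 to 100 ng of vector and a two- to threefold molar excess of insert, at 50 °C for an hour.

When you move into yeast, select on YPD with 200 µg/mL G418, allowing three to four hours of recovery before plating.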